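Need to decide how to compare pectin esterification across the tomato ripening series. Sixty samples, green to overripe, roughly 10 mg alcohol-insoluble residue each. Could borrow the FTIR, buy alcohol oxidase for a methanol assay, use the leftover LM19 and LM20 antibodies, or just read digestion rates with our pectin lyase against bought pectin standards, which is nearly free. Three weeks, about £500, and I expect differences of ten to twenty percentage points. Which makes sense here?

Buy the alcohol oxidase, and pair the methanol assay with a uronic acid assay to get degree of esterification. That should resolve ten points with good replication and fit your time and budget, though get a quote first.

1. Spend the first few days on bought pectins of known esterification and one green and one overripe sample, checking dilutions and recovery of a methanol spike.
2. Dry the residues thoroughly, because alcohol oxidase also responds to leftover ethanol. Weigh duplicate 2 mg portions, plus a third as an unsaponified blank.
3. Saponify in 250 µL of 0.5 M NaOH for an hour at room temperature, tightly capped. Chill, neutralise with HCl and spin.
4. Dilute a small aliquot about tenfold in pH 7.5 phosphate buffer. Incubate 100 µL with about 0.1 U of oxidase for 15 minutes, develop with Nash reagent for 15 minutes at 60 °C, and read at 412 nm against 0 to 0.6 mM methanol.
5. Hydrolyse the remaining liquid and pellet together in sulfuric acid, then run the sulfamate and m-hydroxydiphenyl assay at 525 nm against galacturonic acid. Correcting for the aliquot removed, moles of methanol per 100 moles of uronic acid gives your percentage.

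Mix ripening stages within each batch and include a pooled control. You should finish in week two, with time and material for repeats. If the residues weren't heat treated, surviving pectin methylesterase can release methanol in the blanks, so heat those, capped, immediately after wetting.

FTIR is the best fallback, especially if its owner has a cell wall calibration, but protein and water overlap the carboxylate band. LM19 and LM20 are better for showing where esterification changes in sections, and won't give percentages. I'd skip the lyase, because its rate also depends on ester distribution, chain length and solubility, which all change during ripening in ways bought standards won't match.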